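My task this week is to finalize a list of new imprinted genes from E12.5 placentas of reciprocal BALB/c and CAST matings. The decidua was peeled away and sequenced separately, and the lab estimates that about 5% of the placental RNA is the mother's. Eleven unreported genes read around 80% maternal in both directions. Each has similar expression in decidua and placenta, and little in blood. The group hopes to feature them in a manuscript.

The obvious move is to subtract contamination times the decidua-to-placenta expression ratio. That takes a reciprocal bias of 0.60 down by 0.05 × 1 to 0.55, comfortably above a 0.4 cutoff.

But that calculation treats what stayed on the placenta as average decidua. What stayed is the narrow maternal layer against the invading trophoblast, whose own genes are diluted in the piece we peeled off. A transcript twelve times as abundant in those cells as in the whole sample would get f = 0.6 of its reads from them. With perfectly biallelic trophoblast, it would read (1 + f)/2 = 80% maternal in either cross. Our pattern fits that just as well as imprinting.

I'll retest with our highest contamination estimate and a 0.7 cutoff, which these genes look set to miss, though that won't disprove imprinting. In situ hybridization will show whether the maternal layer expresses them. Trophoblast staining won't clear them, so I also need allele counts from cells genotyped as fetal. Meanwhile, all eleven stay off the list, described as maternally biased in tissue with trophoblast allelic usage unresolved.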